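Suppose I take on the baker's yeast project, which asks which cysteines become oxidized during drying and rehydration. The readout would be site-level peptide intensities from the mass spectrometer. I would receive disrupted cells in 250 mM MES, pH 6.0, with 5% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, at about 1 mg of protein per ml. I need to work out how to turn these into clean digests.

I'd use SP3, in which ethanol brings protein down onto carboxylate magnetic beads. My reflex would be to neutralize first, yet albumin and mouse lysate bind well from this kind of buffer at pH 6.0, the lysate even with the blocker present. Adjusting every tube could be pointless work. Since yeast is nonmammalian, one aliquot should decide it.

I'll take 200 µl of blocked, sheared lysate as it is, add 2 mg of beads in 40 µl, and mix with 400 µl of absolute ethanol. After magnetic separation, I'll dry a portion of the supernatant. It goes on a gel beside 10%, 20% and 100% of the equivalent input, prepared in matching buffer. Peptide yield can't substitute for this, because it also reflects losses after binding.

If the supernatant lane is clearly stronger than the 20% lane, my first thing to try is another blocked aliquot at pH 7–8, followed by checks of ethanol fraction, bead amount and DNA shearing. If it is similar or fainter, I'll load the whole set at pH 6.0.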